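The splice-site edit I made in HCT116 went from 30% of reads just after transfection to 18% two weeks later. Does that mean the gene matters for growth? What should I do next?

It might, but one drop doesn't show that. Transfected cells can die or lag, probably from delivery toxicity, and get diluted by untransfected neighbours. Falling just one doubling behind would turn 30% into about 18% with a harmless edit, though you need a control to know whether that happened in your HCT116. A real growth cost is the next most likely explanation, followed by measurement variation.

1. Sequence the existing pool again now and in a week, and freeze some. A plateau suggests transfection stress, while a continued fall suggests selection.
2. Repeat in three independent transfections alongside a neutral edit, ideally nearby and made with the same editor. If you used PEI, try a gentler reagent, which may reduce the loss. Sample on days 3, 7, 14 and 21, keeping at least a few hundred thousand cells at each split. Compare the slopes once the neutral edit has levelled off, since delivery effects may outlast the first week.
3. Check splicing early by RT-PCR across the neighbouring exons, and protein if you have an antibody. In-frame skipping or a cryptic site can preserve function.
4. Look at indels in the reads you already have. Depletion of other disruptive alleles while harmless ones persist supports a growth effect.
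5. Look up the gene in DepMap for HCT116, which takes minutes.

If your edit falls reproducibly while the control holds, confirm with an independent knockout or CRISPRi, and ideally a cDNA rescue. Stay with pools for now, because cloning favours cells that have compensated. A plateau doesn't entirely clear the gene, since healthy heterozygotes can persist after homozygotes disappear.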